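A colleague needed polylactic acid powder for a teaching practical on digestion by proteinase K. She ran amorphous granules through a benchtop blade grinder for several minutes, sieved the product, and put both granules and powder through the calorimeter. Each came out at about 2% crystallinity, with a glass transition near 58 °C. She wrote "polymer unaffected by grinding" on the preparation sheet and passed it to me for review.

The conclusion needs one more measurement, the height of the glass-transition step. In PET, grinding can turn mobile amorphous material into a rigid amorphous form that resists enzymes, without adding crystallinity. Only the mobile form produces the step. Whether her polymer behaves likewise needs testing, but neither reported value excludes it.

She should compare triplicate first heatings of granules and powder, dried at room temperature, with heat capacity calibrated. The gap between baselines extrapolated to the transition midpoint (W/g), divided by heating rate (K/s), gives ΔCp. An overlapping relaxation peak calls for a modulated scan's reversing signal.

Dividing ΔCp by the value for fully amorphous polylactic acid gives the mobile fraction. Subtracting that and the crystalline fraction from one gives the rigid fraction. PET's constants do not apply.

If mobile material has become rigid beyond measurement uncertainty, she should start again with granules frozen in liquid nitrogen and kept cold. Digesting equally sized cooled and uncooled powders would show whether proteinase K notices the difference.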